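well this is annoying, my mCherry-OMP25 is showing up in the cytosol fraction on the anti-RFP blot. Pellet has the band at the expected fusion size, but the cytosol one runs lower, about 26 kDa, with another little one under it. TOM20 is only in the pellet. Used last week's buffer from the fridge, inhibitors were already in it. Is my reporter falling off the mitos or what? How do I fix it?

Your reporter is most likely being clipped. The 26 kDa band fits free mCherry cut from its anchor, while the intact fusion is pelleting with TOM20 as it should. The smaller band is probably mCherry breaking at its chromophore during boiling, a common artefact.

1. The likeliest cause is proteolysis during the prep, since inhibitors fade in stored buffer and PMSF lasts only hours at best. Make fresh buffer with 1 mM EDTA, adding 1x inhibitor cocktail and 1 mM PMSF just before use. Keep everything on ice and get each fraction into sample buffer promptly.

2. Harsh homogenisation could be adding to it by releasing lysosomal proteases. Check with trypan blue and stop at about 70 to 80% broken cells. Start with fresh cells too, as freezing ruptures lysosomes.

3. The cleavage may be happening in living cells. mCherry survives in lysosomes after mitochondrial turnover, then leaks into your cytosol fraction during the prep. High expression makes this more obvious, so try a quarter of the DNA and harvest at 24 hours, or sort dimmer cells if it's a stable line.

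To tell these apart, lyse some intact cells directly in hot SDS buffer and run them beside your homogenate and fractions at equal cell equivalents. If the 26 kDa band appears only after homogenising, it's the prep. If it's just as strong in the direct lysate, it was already in the cells. Heat a duplicate cytosol sample at 50 °C for 10 minutes instead of boiling, and the smallest band should fade if heat is responsible.

If free mCherry persists, image live cells with MitoTracker Green. Red puncta outside the network suggest lysosomes, while a diffuse haze suggests cytosolic mCherry. With a clean mitochondrial pattern, you can carry on and quantify only the full-length band. If the fragment interferes with your assay, switch to EGFP-OMP25 for imaging or an HA-tagged version for blots.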